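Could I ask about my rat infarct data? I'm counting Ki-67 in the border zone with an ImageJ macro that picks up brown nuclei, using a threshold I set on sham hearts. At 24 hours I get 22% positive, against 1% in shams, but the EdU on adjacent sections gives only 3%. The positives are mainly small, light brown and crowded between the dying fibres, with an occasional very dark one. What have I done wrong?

Your macro is most likely counting neutrophils. They crowd between dying fibres at 24 hours, and their myeloperoxidase turns DAB light brown if it isn't fully quenched. Sham hearts have almost none, so your threshold was never tested against them. The occasional very dark nuclei are probably the real positives. Ki-67 normally exceeds a short EdU pulse, but that is unlikely to explain sevenfold.

Look at 40x for lobed nuclei, then run two infarct sections without primary, one with DAB alone and one with full detection. Brown in both means peroxidase, so quench with fresh 3% hydrogen peroxide for 15 to 20 minutes. Brown only with detection means reagent binding, so use a rat-adsorbed secondary and serum block. If both are clean, titrate the primary down.

Your existing images may still be usable. Apply Colour Deconvolution with the H DAB setting, set the threshold above the pale cells in infarcted tissue, and apply it to every group. This also drops some paler cycling cells, so keep the weak counts separately and check against blinded hand counts in about ten fields. Size filtering alone is risky because real interstitial nuclei are also small.

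Neutrophils swell the denominator too, so report strong positives per square millimetre as well. Dividing by area at your old threshold would keep the false positives. If the populations still overlap, use fluorescent Ki-67 with a myeloperoxidase co-stain, adding PCM1 if you want cardiomyocytes, since most cycling cells here will be non-myocytes.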